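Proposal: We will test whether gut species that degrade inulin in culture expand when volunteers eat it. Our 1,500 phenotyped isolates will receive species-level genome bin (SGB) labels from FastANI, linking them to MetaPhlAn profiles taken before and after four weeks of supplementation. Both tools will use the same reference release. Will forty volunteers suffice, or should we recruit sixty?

Review: Any power estimate assumes that predictor and outcome describe the same organism, yet here they are labelled independently. Where two labelling rules disagree consistently, extra subjects merely repeat the mismatch.

Whole-genome similarity and MetaPhlAn's markers can assign an entire group of isolates to different SGBs, even from one release. A degrader that flourishes could thus be scored as absent or unchanged, tending to hide the association at either sample size.

Settle the links first. Sample a few genomes from every bin, strong matches included, and add all that fail the FastANI cutoff. Simulate reads from each at tenfold coverage and the study's read length, then apply the study's exact profiling pipeline. Adopt the profiler's label where a bin uniformly disagrees, test all members where it splits, and assign the failed genomes by their profiles. Then calculate recruitment from the prevalence and variability of the correctly linked species.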